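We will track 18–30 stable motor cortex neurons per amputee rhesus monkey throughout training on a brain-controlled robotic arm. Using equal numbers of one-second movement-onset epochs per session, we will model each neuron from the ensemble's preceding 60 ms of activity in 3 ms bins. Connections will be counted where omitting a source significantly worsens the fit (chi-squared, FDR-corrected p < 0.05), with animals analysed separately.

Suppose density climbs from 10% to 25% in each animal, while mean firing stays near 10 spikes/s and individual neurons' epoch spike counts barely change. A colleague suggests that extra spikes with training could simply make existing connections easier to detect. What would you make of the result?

Significance-based connection counts do depend on statistical power, so the colleague's mechanism is reasonable in principle. With fixed coupling, the evidence for a connection grows roughly with the number of informative spikes. Raising density two-and-a-half-fold this way would require a substantial increase in spikes, or their redistribution among neurons. Neither occurs here: epoch number and duration are matched, mean firing is steady, and individual counts barely change. The same neurons are also tested throughout, so the number of candidate connections is fixed.

A separate limit is that one neuron can predict another because both receive common input, including movement-related drive. That could contribute appreciably as control improves, but it concerns the origin of the dependence, and the model cannot identify synapses in any case.

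The result therefore supports an increase in directed functional connectivity over training in each animal, and extra spikes do not explain it. About a quarter of possible directed pairs now show detectable predictive influence within 60 ms, compared with a tenth initially. Thinning spikes to matched counts should leave that rise essentially intact. It can be reported as reorganised ensemble coordination, without claiming that new anatomical connections formed.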